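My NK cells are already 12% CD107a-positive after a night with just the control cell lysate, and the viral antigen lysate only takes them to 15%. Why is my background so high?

My best bet is that the control lysate is itself stimulating the cells, but you need a medium-only well to be sure. Rested NK cells in medium usually sit below about 5%. I'd consider these causes, in order.

1. The lysate contains innate stimuli. Cell debris, nucleic acids, endotoxin or mycoplasma can make monocytes release NK-activating cytokines. Clarify both lysates identically, match their protein content, and titrate from about 10 down to 0.1 µg/ml. Test the producer line for mycoplasma, and replace the batch if it is contaminated.

2. Antibodies are binding the lysate. If you use human serum or plasma, IgG against cellular or bovine components can trigger CD16. Try FBS or IgG-depleted serum, bearing in mind that this also removes any antibody-dependent viral response.

3. The culture is activating or stressing the cells. Rest thawed PBMC for at least four hours, aim for viability above 85%, reduce any IL-2 or IL-15, and try another serum lot.

4. The staining is inflating the number. Anti-CD107a accumulates during long incubations, and dead cells and monocytes take it up. Titrate it, and gate on live singlets negative for CD3, CD14 and CD19. Keep monensin to the last four to six hours, and try adding the antibody then too, although you may miss early degranulation.

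One plate with two or three donors should separate these. Run medium alone and both lysate titrations, each in your usual serum and an IgG-free alternative, with K562 cells as a positive control. If medium alone is high, look at culture and staining. If only lysate wells are high, blame the preparation, unless removing IgG cures it. Loss of CD16 supports real activation but doesn't prove that antibody caused it.

If no dose separates viral from control lysate, switch to purified virus or recombinant protein. For antibody-driven responses, five hours on plate-bound antigen is usually much cleaner. Until then, I wouldn't count that three-point difference as a response.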